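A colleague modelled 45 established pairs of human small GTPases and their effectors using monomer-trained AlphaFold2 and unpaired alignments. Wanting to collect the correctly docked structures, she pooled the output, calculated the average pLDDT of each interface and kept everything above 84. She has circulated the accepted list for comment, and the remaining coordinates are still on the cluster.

The rejected models deserve another look. Interface pLDDT is good at spotting highly accurate poses, but once approximately correct poses count too, it hardly improves on pTM. Interface energy tends to separate right from wrong more cleanly, probably because misdocked chains from this protocol often make very little contact.

She should put the entire pool through Rosetta FastRelax, holding backbone and side chains to their starting coordinates with constraint ramping disabled. This relieves clashes while preserving the pose. She should then obtain cross-interface binding energies from InterfaceAnalyzer with REF15 and provisionally accept models at about −16 Rosetta units or below. Her existing scores become supporting evidence. Passing both tests is best, but moderate confidence alone should not exclude a model with good energy.

Laboratories have had mixed results with this, so she should try both filters on solved GTPase–effector complexes, refit the thresholds there, and see whether energy outperforms interface area among models whose chains touch. The resulting list will mark probably correct poses without settling which is best for each pair.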